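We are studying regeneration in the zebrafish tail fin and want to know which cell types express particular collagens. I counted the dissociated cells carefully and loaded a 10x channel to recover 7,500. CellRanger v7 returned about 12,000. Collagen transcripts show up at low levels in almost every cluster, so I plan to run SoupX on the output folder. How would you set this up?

I would first account for the 4,500 cells you did not expect. If they are mostly empty droplets, SoupX may overestimate the background severalfold and erase the modest collagen expression you hope to detect.

1. Look for a separate low peak in a histogram of log UMIs per called barcode.
2. If there is one, repeat `cellranger count` with `--force-cells=9000`, a fifth above your target. Go higher if the low peak disappears entirely, since you may then be cutting real cells.
3. Mark the valley between the peaks, cluster, and discard barcodes below the valley unless they carry distinctive markers. A real RNA-poor population there would also argue against capping.
4. Cluster the survivors again and supply their counts and labels to SoupX with the unfiltered droplet matrix.
5. Examine the `autoEstCont` result before using `adjustCounts`. A value far above 10% calls for another look at the barcodes.

This approach is not established for fin, so try caps of 8,500 and 9,500 too and see whether the estimate holds steady.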